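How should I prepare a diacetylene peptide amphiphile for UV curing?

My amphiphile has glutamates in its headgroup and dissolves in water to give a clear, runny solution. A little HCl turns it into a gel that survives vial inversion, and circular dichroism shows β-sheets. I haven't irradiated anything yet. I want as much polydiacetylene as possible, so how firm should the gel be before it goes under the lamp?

Best answer: It need not gel at all. Liquids can already contain long fibers, and neutralizing their charge can reduce polymerization, apparently because the reaction requires a particular packing geometry that stronger assembly doesn't guarantee.

Start at pH 7, at about 5 mM, without added salt. Irradiate alongside pH 5 and pH 9 samples, taking spectra from 30 seconds to one hour. Integrate absorbance from 400 to 700 nm and refine the pH around the largest signal, even if that sample still pours. Evidence for pH 7 is narrow, so let your spectra decide.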